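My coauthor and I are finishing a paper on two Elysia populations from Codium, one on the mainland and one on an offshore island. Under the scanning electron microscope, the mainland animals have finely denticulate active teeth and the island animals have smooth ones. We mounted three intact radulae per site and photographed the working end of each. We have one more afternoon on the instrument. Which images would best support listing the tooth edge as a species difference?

Spend the afternoon on the teeth you skipped, including the entire descending limbs. Your island animals could have denticles there despite their smooth active teeth, because both states can coexist in an individual. For all six radulae, photograph each fully formed, accessible edge in both limbs. Note its position and whether it is denticulate, smooth even when tilted, or unscorable, then report denticulate counts out of scorable teeth per limb. Should any radula be mixed, publish images of both states and rest your species decision on additional anatomy and DNA.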